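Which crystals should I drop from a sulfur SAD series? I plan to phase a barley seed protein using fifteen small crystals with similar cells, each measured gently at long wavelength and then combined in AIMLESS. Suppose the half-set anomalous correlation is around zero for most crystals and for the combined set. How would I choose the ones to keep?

Keep all fifteen for now, and run their unmerged data through phenix.scale_and_merge. A flat correlation can come from the merging itself. With Ric-8A crystals that have little radiation damage, near-default AIMLESS yields almost no correct sulfur sites, whereas Phenix yields about nine-tenths from identical data, weak sets included. That gain is unproven for your barley protein, so check whether the correlation rises and SHELXD gives sites that hold up in density modification. If they do, phase from the full merge and drop nothing.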